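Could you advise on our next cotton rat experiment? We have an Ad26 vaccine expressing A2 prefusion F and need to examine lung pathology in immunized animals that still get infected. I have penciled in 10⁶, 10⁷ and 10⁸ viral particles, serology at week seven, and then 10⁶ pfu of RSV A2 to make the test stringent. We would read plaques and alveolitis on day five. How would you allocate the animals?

Increasing the matched inoculum is the usual move, but nearly every seropositive rat will still have protected lungs, and alveolitis tends to rise in controls and vaccinees alike. I would substitute RSV B Wash 18537 at the standard 10⁵ pfu. Your proposed doses would largely cross-protect, so also move most animals to between 2×10⁵ and 6×10⁵ particles, especially the bottom of that range, keeping one protective group. There, many animals make antibodies yet remain susceptible. The range comes from a single vaccine, so first check that about three quarters seroconvert with yours.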